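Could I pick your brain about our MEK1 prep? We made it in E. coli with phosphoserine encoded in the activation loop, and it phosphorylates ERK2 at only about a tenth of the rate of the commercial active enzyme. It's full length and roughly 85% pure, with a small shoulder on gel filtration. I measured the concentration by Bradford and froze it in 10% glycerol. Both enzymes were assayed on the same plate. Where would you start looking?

I'd start with how much of your MEK1 carries both activation loop phosphates. Full activity normally involves Ser218 and Ser222, so check whether you encoded both. Even with two amber codons, full-length protein can be mostly singly modified or unmodified.

1. Incomplete phosphorylation is likeliest. Run Phos-tag with and without lambda phosphatase, and get an intact mass to distinguish phosphate loss from misincorporation. Phospho-MEK antibodies won't establish double occupancy. Use a ΔserB host, purify with fluoride and glycerophosphate, and enrich by anion exchange.

2. Some protein may be misfolded or aggregated, although a small shoulder can't explain tenfold alone. Assay the main peak fresh, then snap-freeze single-use aliquots with 1 mM DTT.

3. The comparison may be unequal. Bradford error and 85% purity could contribute perhaps twofold, so run both enzymes on a gel against BSA standards. Check whether the commercial one is Raf-activated or an engineered mutant, and titrate both to confirm you're measuring initial rates.

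The most telling functional test is to incubate an aliquot with active Raf, 0.2 mM ATP and 10 mM magnesium for 30 minutes at 30°C, then reassay alongside a Raf-only control. A large gain means your protein is folded but has unphosphorylated serines. Little gain points to misincorporation or misfolding.

If you just need active enzyme, activate wild-type MEK1 with Raf, or use S218D/S222D if lower activity will do.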